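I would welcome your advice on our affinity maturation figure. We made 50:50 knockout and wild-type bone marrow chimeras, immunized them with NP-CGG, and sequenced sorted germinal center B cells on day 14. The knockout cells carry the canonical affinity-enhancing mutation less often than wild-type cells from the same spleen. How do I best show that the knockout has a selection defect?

First find out whether the wild-type frequency rose. Strong competitors might make selection harsher for their neighbors, creating an apparent knockout defect that survives control correction.

Immunize knockout:reference and wild-type-littermate:reference chimeras together, matching reference marrow, allotypes and ratio. Compare mutation frequency between knockout and littermate cells, and separately between their reference partners, with confidence intervals across mice. A lower knockout frequency supports impairment under competition, whereas a higher partner frequency indicates a wild-type gain. Both can occur together. Evidence for such gains rests on one receptor, so confirm yours in another cohort.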